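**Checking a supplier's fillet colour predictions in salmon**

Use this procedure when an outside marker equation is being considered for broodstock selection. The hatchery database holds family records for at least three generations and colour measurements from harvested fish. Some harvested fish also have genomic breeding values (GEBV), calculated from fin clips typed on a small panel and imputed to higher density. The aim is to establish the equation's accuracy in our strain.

1. Estimate the GEBV's residual variance when fitting GEBV and colour by bivariate pedigree REML, excluding training fish. Imputation and family assignment errors can leave GEBV heritability far below one, and calling that noise genetic should understate accuracy.

2. Estimate the colour residual and residual covariance too, because some fish have both observations. Omitting a positive covariance should overstate accuracy.

3. Report the genetic correlation as accuracy, with GEBV heritability and standard errors, so readers can judge it.

4. Compare a fit with the GEBV residual fixed near zero, because these biases are theoretical expectations.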